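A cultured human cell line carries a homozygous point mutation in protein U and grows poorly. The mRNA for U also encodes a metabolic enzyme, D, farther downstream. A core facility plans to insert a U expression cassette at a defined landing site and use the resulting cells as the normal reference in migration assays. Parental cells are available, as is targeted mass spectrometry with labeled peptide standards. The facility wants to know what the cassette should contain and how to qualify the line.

Put both U and D in the cassette, intact and naturally arranged, unless measurements show that the mutation spares D. The reason follows from how the proteins are made.

At steady state, D = m × k/d, where m is message abundance, k is the rate of D translation per message, and d is the protein's removal rate constant. A mutation in U lies on that same message, so it can change m or k without touching D's sequence. With removal unchanged, the fraction remaining is:

f = (mutant m/parental m) × (mutant k/parental k).

A U-only cassette produces a separate message that makes no D, leaving f unchanged. Catalytically dead D adds peptide signal but no activity. Only intact D raises the functional supply.

Now suppose growth needs less D than migration does. U-only cells could grow well while migrating slowly. An experimental line's apparent defect is reference speed minus experimental speed, so whatever speed the reference lacks is subtracted from every defect you report.

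This gives the procedure.

1. Integrate the complete cassette, preferably under a promoter already shown to rescue. Make a U-only line for diagnosis.
2. Harvest independent cultures of parental, mutant and both rescued lines while they remain viable.
3. Quantify D and a stable reference protein against their peptide standards. Calculate R = (D/reference) ÷ (parental D/reference).
4. Read mutant R as an estimate of f. A deficit that persists with U alone and resolves with both indicates a shared effect. Mutant R reliably near 1 permits U-only rescue.
5. Compare migration and D-dependent traits with parental cells, counting abnormal cells before filtering tracks.
6. Assess excess dosage with zero, one and two cassettes in parental cells, using landing-site controls.

The equations show what is possible. Direct support comes from one fly allele with an unresolved mechanism, so R must settle the matter for these cells.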